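A sample of the plastic poly(lactic acid) that is 30% crystalline can be scored as 39%. The calculation assumes the disordered crystals that pure polymer forms below 100 °C, but a softening additive allows ordered ones, which take more heat to melt.

Slow brain waves reverse polarity at a characteristic depth in adult rat cortex. In two-week-old rats, immature synaptic currents put that point much deeper, so adult landmarks misidentify the layers. Both yardsticks assume something that has changed.

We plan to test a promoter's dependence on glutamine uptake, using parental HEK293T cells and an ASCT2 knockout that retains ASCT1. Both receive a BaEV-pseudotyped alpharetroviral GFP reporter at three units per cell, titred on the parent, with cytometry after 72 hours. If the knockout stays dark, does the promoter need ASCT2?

One calibration is serving two kinds of cell, which makes them seem more alike than they are.

| Source | What changes | False expectation |
|---|---|---|
| Pure polymer | Crystal form | Same melting heat |
| Adult cortex | Dominant currents | Same depth |
| Parental cells | Entry receptor | Same delivery |

Failed delivery would therefore pass for a silent promoter.

Although human ASCT1 is a listed BaEV receptor and supports strong fusion, it alone gives only about 0.05–0.3% transduction at this dose, against over 75% with ASCT2. Darkness would say nothing about the promoter. Deliver the reporter with VSV-G, which needs neither transporter, and measure delivery in each line with a constitutive marker.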